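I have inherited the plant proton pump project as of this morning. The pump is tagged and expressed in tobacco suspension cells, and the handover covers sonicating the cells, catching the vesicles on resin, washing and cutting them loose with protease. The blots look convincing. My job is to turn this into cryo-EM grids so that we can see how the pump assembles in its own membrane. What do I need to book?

I need the chromatography system as well as the plunger. Washed resin doesn't guarantee clear images, since leftover protein, protease and tiny fragments probably fog the background, and spin concentration would keep much of that. I'll run the eluate over Superose 6, collect the void, concentrate it and freeze straight away. The vesicles will emerge together, which is fine, because the smaller stuff comes later. That could help contrast and spreading considerably. I can't assume it for plant membranes, so I'll compare grids from before and after the column at matching vesicle concentration and ice thickness.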